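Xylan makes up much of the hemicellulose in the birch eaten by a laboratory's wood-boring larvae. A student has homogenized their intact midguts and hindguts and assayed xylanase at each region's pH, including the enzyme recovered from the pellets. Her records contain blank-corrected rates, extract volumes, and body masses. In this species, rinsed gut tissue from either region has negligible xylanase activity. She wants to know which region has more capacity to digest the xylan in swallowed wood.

An intact segment yields the sum of two activities, so measured = contents + tissue. Because wood stays in the lumen, the wanted quantity is measured − tissue. Whole segments mislead when the tissue term takes a much larger share in one region, and the two must then be assayed separately.

In these larvae that term is effectively zero in both regions, so measured = contents. She can use her data as they are. She should calculate rate × (extract volume / assayed volume) / body mass, total each region's extracts, and compare regions within replicates.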